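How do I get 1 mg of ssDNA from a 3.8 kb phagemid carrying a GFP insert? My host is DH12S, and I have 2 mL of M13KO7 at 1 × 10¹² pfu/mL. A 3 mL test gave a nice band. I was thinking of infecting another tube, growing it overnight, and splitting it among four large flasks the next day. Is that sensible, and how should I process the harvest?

Split the cells first, and infect each flask when it reaches OD600 0.6. For DH12S with M13KO7, you get DNA roughly in line with the number of cells that meet the helper at the start. Your plan infects only a tubeful, and diluting it could give four cloudy flasks with no detectable ssDNA. Waiting for the right density matters too, because infection at 0.05–0.1 gives several times less.

On the first day, inoculate four 200 mL portions of selective 2xYT in 2 L baffled flasks. Keep them separate for good aeration, and shake at 225 rpm and 37 °C until they reach 0.6.

The helper dose is MOI × OD600 × 8 × 10⁸ × volume in mL. An MOI of 3 works out to roughly 0.3 mL of your stock per flask, and exceeding 3–5 gains nothing. Leave the infected flasks stationary for 30 minutes, shake for 90, then add kanamycin to 75 µg/mL. Shake overnight without topping them up.

Next morning, check before using any columns. Treat the particles from 1 mL with 100 µg of proteinase K in 50 µL of TE plus 0.1% SDS for one hour at 42 °C. A 0.7% agarose gel should show bright phagemid DNA, perhaps with a little helper DNA above it.

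Spin out the cells, filter the supernatant, and mix in 0.2 volumes of 30% PEG-8000 in 3 M NaCl. After at least an hour at 4 °C, pellet the particles and heat them in 2% SDS for 20 minutes at 70 °C. Add plasmid-kit neutralization buffer, spin clear, and load one suitably rated high-capacity anion-exchange midi column per flask. This gives better template than silica or phenol-chloroform alone. A good flask can exceed 300 µg, with A260/A280 around 1.8.

Labs disagree about how general the density and dilution effects are, and the tolerable dilution is unknown. Before scaling up, use that gel assay on small cultures to compare early with late infection at equal MOI, and diluted with undiluted growth.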